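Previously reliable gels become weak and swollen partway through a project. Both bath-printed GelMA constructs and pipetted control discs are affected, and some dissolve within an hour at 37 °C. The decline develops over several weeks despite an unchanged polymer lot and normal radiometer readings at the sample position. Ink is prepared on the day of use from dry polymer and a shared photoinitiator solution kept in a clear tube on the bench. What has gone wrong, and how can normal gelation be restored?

The photoinitiator stock has most likely degraded in the light. LAP and similar initiators are gradually consumed by daylight and room lighting, so the same exposure produces fewer crosslinks each week. An undercured gel can look set when cool, then swell or melt at 37 °C. Failure of the pipetted discs points away from the bath and printer, while the radiometer readings make the lamp an unlikely cause.

Make a fresh stock from powder. For LAP, a convenient recipe is 2.5% w/v in PBS, dissolved with gentle warming, sterile filtered and diluted to the previously successful concentration, typically 0.1 to 0.3%. Keep small, dated aliquots in amber or foil-wrapped tubes, at 4 °C for a couple of weeks or at −20 °C for longer. Redissolve any crystals before use, and shield the ink too.

To confirm, split one GelMA solution and cast three discs with the old stock and three with the new. Cure them identically and leave them in PBS at 37 °C, checking after an hour and overnight. If only the fresh-stock discs stay firm, discard the old solution and tell everyone who shares it. Avoid compensating with longer exposures, because the stock will keep changing.

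If both sets fail, try an unopened bottle of initiator, since the powder may also have been stored badly. Next, try an unopened portion of GelMA with fresh PBS. Repeatedly opening a cold container lets in moisture, which inflates the weighed mass and encourages deterioration, so let it reach room temperature first. Prolonged heating during dissolution can also weaken the polymer. If the discs recover but prints remain weak, check for ink dilution in the bath and cure fully before warming to release them.

Flag experiments from the affected weeks, as even intact gels were probably softer than intended. From now on, a test disc held at 37 °C before each cell experiment will catch a recurrence cheaply.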